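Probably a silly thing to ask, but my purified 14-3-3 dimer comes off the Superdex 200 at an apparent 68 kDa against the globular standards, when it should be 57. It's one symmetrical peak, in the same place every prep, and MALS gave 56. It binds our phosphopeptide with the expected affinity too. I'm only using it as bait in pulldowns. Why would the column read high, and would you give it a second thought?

No, I wouldn't give it a second thought. Gel filtration reports hydrodynamic size, and the 14-3-3 dimer is a wide, open cup with flexible C-terminal tails, so it elutes earlier than a compact sphere of the same mass. An apparent mass 20% high corresponds to a radius only about 6% larger, which that shape easily explains. MALS doesn't depend on shape, and 56 kDa against a predicted 57 is excellent agreement.

With a reproducible, symmetrical peak and the expected phosphopeptide affinity, you have a well-behaved dimer, so quote the MALS value and go ahead with the pulldowns. Just keep phosphatase inhibitors in the lysate, since most partners need to stay phosphorylated to bind.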